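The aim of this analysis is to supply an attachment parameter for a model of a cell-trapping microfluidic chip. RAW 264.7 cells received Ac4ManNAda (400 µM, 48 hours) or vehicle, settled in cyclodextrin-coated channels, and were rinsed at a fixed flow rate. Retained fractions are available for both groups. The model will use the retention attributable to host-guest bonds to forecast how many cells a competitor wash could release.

The parameter will not be taken from labeled minus vehicle retention. Adamantane itself activates these cells, increasing CD11b and ordinary adhesion and raising CD86 and F-actin about as much as lipopolysaccharide does. Counting that adhesion as host-guest bonding would overpredict release.

For the primary estimate, each labeled batch will be divided among unmodified, coated, and amantadine-preblocked coated channels. The model input will be coated minus unmodified retention, provided blocking removes much of that gap. Labeled minus vehicle retention in unmodified channels will enter separately as activation, which the wash will not be assumed to reverse.

Supporting cultures without cyclodextrin will receive vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (up to 800 µM), 2 mM ManNAc, 400 µM Ac4ManNAc, or lipopolysaccharide. We will report CD11b, CD86 and phalloidin fluorescence as ratios to vehicle. Responses to free tags but neither control sugar will implicate adamantane. A negative Griess assay will not exclude activation, since nitric oxide is not expected.

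Because prior evidence is limited, we will confirm these shifts in our cells and test the reagent for endotoxin.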